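**Collagen on the tips of an explanted cortical array can be native pia**

When examining a Utah array removed from human cortex, it is natural to score collagen covering the tips as scar that formed around them in the brain. However, that tissue can include the original pia. On a platinum array implanted for about six months, vessels in the covering can follow the same paths as pial vessels photographed before insertion. Such a match identifies at least some of the tissue as pia, although scar may coexist with it. Second-harmonic generation (SHG) detects fibrillar collagen in both, so collagen signal alone does not demonstrate fibrosis.

Keep the vessels in the analysis, because they provide a working test of origin. Image the uncleaned array by SHG from the side and facing the tips, using 920 nm excitation, detection at about 460 nm and 10% tile overlap. Trace the vessels, then overlay the traces and electrode grid on the pre-implant photograph of the cortical surface. Vessels can remain traceable even after delayed fixation.

A match does not establish when the pia reached the tips. Removal may pull it over tips that had been in cortex, but the array could also have backed out into the pia while still implanted. Automatically discounting pial tissue as a removal artifact could therefore hide a real device failure. Don't assume failed insertion either. Electrodes that come out covered in pia can have a history of large spikes, although this is less certain than the tissue's origin.

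Plot spike amplitudes for electrodes in the matched region through the last recording session. Large spikes argue against failed penetration, and their persistence until just before explantation supports displacement at removal. If the spikes faded, or recordings ended weeks earlier or before an intervening surgery such as pedestal removal, leave the timing unresolved.

Vessel matching requires both a surgical photograph and visible vessels, and its reliability in other probe designs or species isn't established. Some arrays come out after six months with no encapsulated electrodes. Arrays implanted for nearly three years can carry collagenous, highly cellular tissue on the base, shanks and tips without clear vessels. Fibrosis remains a reasonable possibility there, but the lack of vessels does not exclude pia.

Before counting covered tips as fibrosis, try to match the vessels. Report matched tissue as containing native pia, and report the rest as collagen-rich adherent tissue of undetermined origin.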